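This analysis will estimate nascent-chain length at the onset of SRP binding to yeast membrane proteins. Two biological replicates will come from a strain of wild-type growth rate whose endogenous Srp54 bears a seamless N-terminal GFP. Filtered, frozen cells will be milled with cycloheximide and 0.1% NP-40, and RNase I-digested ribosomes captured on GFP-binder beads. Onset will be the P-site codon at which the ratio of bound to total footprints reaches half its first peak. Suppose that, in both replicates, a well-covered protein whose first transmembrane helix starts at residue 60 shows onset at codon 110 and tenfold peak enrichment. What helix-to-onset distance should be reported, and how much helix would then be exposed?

The number comes from ribosome positions, so the first question is whether ribosomes move or acquire SRP after harvest. Filtration and freezing, followed by thawing with cycloheximide, leave little opportunity for elongation, and a drift of a codon or two would hardly affect the interpretation. SRP could exchange in the lysate, but dilution disfavours new binding, and a helix still buried in the tunnel is no more accessible there than in the cell. A large shift in the rising edge is therefore unlikely, although the measurement strictly describes binding stable enough to survive capture.

Next is what gets left behind. Some membrane-docked ribosomes may be lost on clearing in mild detergent, and some SRP will dissociate during digestion and washing. Docking follows recognition, however, so it should mainly affect the signal downstream, and taking both libraries from the same lysate cancels much of that loss. Uniform loss from the beads changes peak height without moving its half-maximum. Recovery would have to vary steeply across the rise itself to shift onset appreciably, and nothing in a well-covered, reproducible tenfold peak suggests that.

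Finally, the beads could capture ribosomes through nascent GFP, since the tag is N-terminal. Those footprints would map to the GFP-SRP54 message, so they cannot produce this protein's peak. Normal growth also supports the tagged SRP being functional.

I would report a distance of about 50 residues, 110 minus 60, from the start of the helix to the P site at half-maximal binding. No further footprint offset is needed, because you have already assigned P sites. Allowing roughly 30 to 35 residues for the exit tunnel, about 15 to 20 residues of the helix would be exposed, which is most or nearly all of a typical 20-residue segment. Label that exposure as an estimate, since compaction within the tunnel could hold nearer 40 residues and leave only about half the helix outside.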